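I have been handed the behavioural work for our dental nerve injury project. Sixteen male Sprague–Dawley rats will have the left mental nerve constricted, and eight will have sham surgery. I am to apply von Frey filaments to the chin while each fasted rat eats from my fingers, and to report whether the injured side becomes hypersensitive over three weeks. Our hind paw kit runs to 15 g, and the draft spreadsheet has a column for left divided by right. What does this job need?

That ratio column worries me most. In rats tested this way, the injured side's threshold stays stable after constriction while the uninjured side's rises, to about double by three weeks. I would get a convincing ratio and report hypersensitivity on a side whose threshold had not moved. Each side needs comparing with its own baseline and with shams, which shows which one moved whatever the cause.

The paw kit will not do either, because chin thresholds in feeding rats lie near or above 15 g. My plan is as follows.

1. I will train the rats for 12 days to rear and eat biscuit continuously from my fingers, withdrawing it if they snatch. Nearly all should learn. I will exclude those that do not, and any that consistently respond to the weakest filament.
2. I will test blind, in the home cage, after an overnight fast, and feed the rats afterwards.
3. I will use 1.6, 2, 4, 8, 15, 26, 33 and 40 g filaments, starting at 8 g and pressing perpendicularly until the filament just bends. After a flinch or fast withdrawal I step down, and otherwise I step up.
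4. I will calculate each side's 50% threshold from six stimuli around threshold, assigning 40 g to non-responders.
5. I will take three preoperative baselines and retest every three days after surgery.
6. I will plot raw thresholds for each side over time beside the shams, extending the series if readings pile up at 40 g.

A fall on the left would support hypersensitivity. I expect a flat left side and a rising right side, which cannot establish it. That would not prove normal sensation either, since constriction might dull both sides while hypersensitivity masks the change on the left.

Today I will order the 26, 33 and 40 g filaments and replace the ratio column with separate left and right changes from baseline, each to be compared with shams.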